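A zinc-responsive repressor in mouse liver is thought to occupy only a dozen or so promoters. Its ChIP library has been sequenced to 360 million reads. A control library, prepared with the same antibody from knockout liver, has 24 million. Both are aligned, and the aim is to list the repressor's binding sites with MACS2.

With so few sites, almost every read is background, which grows with depth. A narrow peak offers limited start positions, so after duplicate removal its count can plateau. Scaling to the control then divides capped signal and uncapped background alike, weakening enrichment. Sampling reads first would ease that cap. This mechanism is unproven, but it suggests why a full library can yield only half the peaks its subsets do.

It follows that you should thin the ChIP before removing duplicates, to between 1 and 1.5 times control depth:

fraction = target/total = 36 million/360 million = 0.1.

Run `samtools view -b -s 1.1`, then repeat with 2.1 through 5.1. Call each subset against the knockout at q = 0.05.

Real sites should also recur across draws more consistently than noise. To test completeness, therefore, call again with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Keep peaks consistently passing an irreproducible discovery rate of 0.01 across all pairs, and check that they match the strict calls.

The evidence is thin, so call the full library too, setting it aside if it finds fewer peaks. Confirm sites in another liver.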